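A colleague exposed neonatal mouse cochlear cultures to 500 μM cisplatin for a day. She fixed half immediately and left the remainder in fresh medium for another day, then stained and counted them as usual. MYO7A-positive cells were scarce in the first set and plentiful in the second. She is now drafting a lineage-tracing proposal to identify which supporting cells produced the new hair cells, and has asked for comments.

The proposal first needs evidence that hair cells were lost. This treatment can make MYO7A nearly undetectable in surviving cells, likely by stalling protein production, and a drug-free day restores most staining. Her counts would rebound without any regeneration.

She should examine both sets with phalloidin and a nuclear dye, counting each bundle or cuticular plate atop an intact nucleus even when MYO7A is invisible. If counts per 100 μm match untreated tissue at both times, the original cells have regained their marker, and there is no replacement to trace.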